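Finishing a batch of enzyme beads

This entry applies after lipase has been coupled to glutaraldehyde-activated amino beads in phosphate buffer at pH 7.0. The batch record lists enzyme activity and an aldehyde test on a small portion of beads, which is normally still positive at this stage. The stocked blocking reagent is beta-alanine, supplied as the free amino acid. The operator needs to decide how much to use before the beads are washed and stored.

Positive tests arise because the enzyme leaves some aldehyde groups unoccupied. Blocking with concentrated amine hydrochlorides adds salt that can slow the reaction, which calls for timed concentration comparisons and a salt-matched control. Free beta-alanine contributes essentially no salt at this pH, so use an ordinary excess.

1. Dissolve it at 100 mM in coupling buffer and confirm pH 7.0, because acidity slows blocking.
2. Mix ten bed volumes with the beads for one hour so that it penetrates the pores.
3. Wash and repeat the aldehyde test to verify blocking.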